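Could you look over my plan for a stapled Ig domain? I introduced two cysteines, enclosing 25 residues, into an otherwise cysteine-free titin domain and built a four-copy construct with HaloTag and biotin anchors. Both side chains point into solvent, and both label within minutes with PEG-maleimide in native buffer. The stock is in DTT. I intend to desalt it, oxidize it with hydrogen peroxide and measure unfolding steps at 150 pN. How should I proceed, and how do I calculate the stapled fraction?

Each step in your recording will come from one domain unfolding and releasing its chain. A disulfide keeps the enclosed residues out of the force path, so stapled domains give shorter steps. How many are stapled depends on how readily the oxidant reached their cysteines.

That becomes a problem when a pair is buried in the fold. Such pairs can remain largely reduced after days in peroxide, and the remedy is to include 1 mM CuCl₂ overnight. Your cysteines face solvent and react quickly with a bulky label while the domain is folded, so they are accessible. Go ahead with peroxide alone, since copper would add a needless risk of side-chain damage.

1. Desalt thoroughly to remove DTT, and keep a reduced portion as your reference.
2. Dilute the protein to a few micromolar to discourage links between molecules. Add peroxide, trying a few doses and times up to 0.3% overnight in the cold, and keep the mildest treatment that abolishes PEG-maleimide labeling.
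3. Run size exclusion into 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA, and collect the monomer. Do not add TCEP, which would open your exposed staple. Your anchors need no free thiols.
4. Check the intact mass for added oxygen, since overoxidized cysteines also fail to label.
5. Predict the step. At roughly 0.4 nm per residue, the staple removes 10 nm of contour length, or about 9 nm of extension at your force.
6. Record both samples, holding the force until all four domains have opened. The two forms may differ in strength, so stopping early would favor the weaker one.
7. Divide the number of shortened unfolding steps by the total number of unfolding steps.

That ratio is your stapled fraction, and it should be near zero in the reference.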